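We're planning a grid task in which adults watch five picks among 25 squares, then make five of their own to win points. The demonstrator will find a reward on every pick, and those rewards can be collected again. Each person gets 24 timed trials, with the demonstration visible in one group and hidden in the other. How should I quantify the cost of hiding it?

Comparing groups means merging individuals, which can make a change of strategy in a few resemble a weakness shared by everyone. Your design is close to one where that happens: with the demonstration hidden, a minority of adults reproduce it wholesale, and the failures they repeat are misread as forgetting.

For that to occur, though, there must be failures to repeat. Your demonstrator never misses. Someone copying blindly and someone carefully selecting the rewarded squares will aim for the same five, and neither loses anything by that strategy.

Use the standard comparison. Count the demonstrated hits that each person omits, average over their 24 trials, and subtract the visible group's mean from the hidden group's. Report that difference with a confidence interval, treating participants as the independent units.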